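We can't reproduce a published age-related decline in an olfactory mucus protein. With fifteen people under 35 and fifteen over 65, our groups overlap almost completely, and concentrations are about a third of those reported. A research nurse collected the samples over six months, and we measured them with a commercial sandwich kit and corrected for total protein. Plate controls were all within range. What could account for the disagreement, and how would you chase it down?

I'd first suspect that you sampled a different site. Sponges, even placed under endoscopy, may collect mostly respiratory mucus, which could both lower the concentration and hide an age effect. A small head-down lavage can be richer in Bowman's gland protein relative to total protein, probably because saline pools deep in the cleft.

1. Compare the collection method with the authors' protocol, including posture and volume, then assay a gland marker such as LCN15 per unit protein. Levels close to those in respiratory mucus, even in young donors, would favor recollecting.

2. Check the normalization. Plasma leakage inflates total protein, so compare undiluted samples per mL too, measure albumin, and confirm that your units match the paper's.

3. Test the kit in mucus, since plate controls don't establish recovery there. Run serial dilutions and spikes, and use a dilution giving 80 to 120% recovery. Different calibrators can explain a threefold offset, but wouldn't alone erase an age difference.

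4. Plot concentration against storage time and check when each group was recruited. If the young samples are older, degradation could mask a decline, so compare fresh ones.

Do the data checks today, then collect routine and lavage samples from opposite nostrils in five young volunteers, since the better method may depend on your protein. With them kneeling, forehead on the floor, instill 1 mL of 37°C saline, wait one minute, and catch it as they stand. Choose by enrichment over a respiratory sponge sample. Exchanging aliquots with the authors would separate assay from sample differences.

If everything holds, see whether your confidence interval excludes their effect. Fifteen per group reliably detects only about one standard deviation, and the published decline may be overstated or reflect a different population.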